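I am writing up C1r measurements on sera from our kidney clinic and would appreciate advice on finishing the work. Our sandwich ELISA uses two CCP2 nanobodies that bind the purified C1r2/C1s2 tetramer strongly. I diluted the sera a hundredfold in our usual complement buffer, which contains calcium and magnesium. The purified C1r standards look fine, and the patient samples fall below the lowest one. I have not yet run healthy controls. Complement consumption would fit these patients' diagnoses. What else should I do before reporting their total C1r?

Reporting consumption now could describe a deficiency that these patients do not have, because healthy serum might look just as empty in your assay. The calcium in your buffer preserves C1, the complex of C1q, C1r and C1s that holds nearly all circulating C1r. Its structure probably keeps CCP2 nanobodies from their sites. Strong binding to tetramer does not show that both can attach with C1q present, and a hundredfold dilution cannot be relied on to free the protein, even if calculations say it should.

Start by replacing the buffer, which matters more than anything else here. Use PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, with no added calcium or magnesium. Each 100 mL takes 1 mL of 0.5 M EDTA.

Next, take fresh aliquots of patient and healthy serum to 1:100 in this mixture, and make serial dilutions from there. Make up the purified C1r standards in it as well. Give everything two hours on the capture plate at 37 °C, then wash and detect as before. Calculate only from wells inside the standard range. Hold a duplicate in EDTA for one hour at 4 °C before loading to learn whether waiting helps, as no need for it has been established.

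Then test the explanation by loading healthy serum and purified C1r in the new diluent with and without its EDTA. If chelation lifts only the serum signal, C1r was probably concealed. This control matters because the mechanism is inferred and may not apply to every pair.

Finally, establish whether the signal is quantitative. Raising the EDTA should bring no further gain, matched EDTA plasma should read like treated serum, and back-calculated values should agree across dilutions. C1r-depleted serum and purified C1s should stay at background. Recovering a spike would not prove that endogenous C1r is accessible. Consider consumption only if the patients remain low after these checks pass.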